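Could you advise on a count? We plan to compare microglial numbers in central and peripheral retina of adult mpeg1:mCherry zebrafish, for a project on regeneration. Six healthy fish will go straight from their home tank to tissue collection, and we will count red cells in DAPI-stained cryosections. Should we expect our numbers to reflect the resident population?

Whenever a label decides who gets counted, I ask whether the cells' condition might have changed it, because altered cells can slip out of view. Mouse microglia that develop without the actin regulator Arp2/3, for example, can lose much of their identifying protein CD11b, for reasons nobody has established. Your own reporter misses many apparent macrophages in the first days after a retinal lesion, when one must count by L-plastin and check identity with Mpx and H&E.

That shortfall needs an injury, however, and your fish will have none. In undamaged retina, essentially every leukocyte expresses mpeg1:mCherry, so expect a representative count. Go ahead and score each nucleus surrounded by red cytoplasm, then compare the central and peripheral values within each fish.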